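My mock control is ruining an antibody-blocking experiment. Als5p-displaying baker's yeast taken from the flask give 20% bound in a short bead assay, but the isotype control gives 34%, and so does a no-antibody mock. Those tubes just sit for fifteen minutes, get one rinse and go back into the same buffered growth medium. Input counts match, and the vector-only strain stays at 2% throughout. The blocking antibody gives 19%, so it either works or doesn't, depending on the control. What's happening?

Most likely your antibody works, and the rinse raises the baseline. Als5p adhesion is activated by force, which promotes amyloid-like clustering of the adhesin. Even one spin with gentle resuspension in the same medium could take binding from 20% to 34%. The matching isotype and mock show that the rise doesn't need antibody, and the flat vector control shows that it depends on Als5p.

The isotype is therefore the right comparison. A fall from 34% to 19% is about 47% inhibition after subtracting the 2% background. The resemblance to the flask value is probably coincidental.

To confirm the responsible step, split one culture into untouched, wait-only, rinse-only and full mock samples. Add a portion vortexed for a minute, and assay them all together in triplicate.

- If rinsing alone and vortexing both raise binding, force is the likely cause. Don't count on a slower spin or a rest afterward to restore the baseline.
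- If rinsing raises it but vortexing doesn't, suspect the medium exchange, which could remove shed adhesin or other competitors. Resuspend cells in their own spent medium to check, then use the same medium for every tube.
- If waiting alone raises it, settling or a temperature change is more likely. Hold all tubes at the assay temperature and stagger them so that timings match.

The simplest fix is to omit the rinse. Your medium is already buffered, so add antibody or isotype directly to gently pipetted culture, wait fifteen minutes and add the beads, provided they don't capture immunoglobulin. If you must rinse, treat the cells as activated unless your mock matches never-centrifuged cells. If the rinsed baseline is variable, deliberately vortex every sample identically before adding antibody. This measures blocking of activated cells and may also widen your assay window.

Repeat the comparison on three independent cultures, and titrate the antibody with matched isotype concentrations, since partial blocking may just mean that you are below saturation. Check for clumping before adding beads, because agglutination can also lower apparent binding, and use Fab fragments if you see it. Report inhibition against the isotype, with the flask sample shown separately as the unhandled baseline.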